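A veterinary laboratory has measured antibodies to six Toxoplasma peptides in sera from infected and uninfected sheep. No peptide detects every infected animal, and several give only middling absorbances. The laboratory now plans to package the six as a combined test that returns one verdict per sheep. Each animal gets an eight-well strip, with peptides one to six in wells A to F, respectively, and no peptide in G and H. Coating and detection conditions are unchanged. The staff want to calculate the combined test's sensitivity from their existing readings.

The usual calculation counts an animal as detected if any peptide detected it individually. Its flaw is the assumption that each signal survives when the test is assembled, which can fail if peptides are coated together. We can work out whether it holds here from how the absorbance arises.

Absorbance reflects the antibody left after washing, and an IgG attached by both arms stays on better than one attached by a single arm. Let q be the probability that a neighboring peptide matches the one already bound. With N equimolar peptides sharing a saturated surface, q is about 1/N, however much antigen is present. This probably explains why mixtures typically read below a serum's best single peptide, and why moderate peptides can lose substantial sensitivity. Findings for small mixtures vary by laboratory, so any mixture needs its own cutoff and a check against separate wells on the same sera.

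On this strip, however, each coated well contains one peptide. Thus N = 1 and q = 1, just as in the original measurements. Only the verdicts are combined, and the usual calculation is valid. It proceeds as follows.

1. For sheep i and peptide j, calculate x(i,j) as the absorbance minus that sheep's mean no-peptide absorbance.
2. Choose a cutoff c(j) for each peptide from the uninfected sheep.
3. Set D(i) = 1 if x(i,j) exceeds c(j) for any j, and set D(i) = 0 otherwise.
4. Calculate specificity as one minus the mean of D among uninfected sheep. If it is too low, raise the cutoffs and repeat.
5. Calculate sensitivity as the mean of D among infected sheep, with a binomial confidence interval.
6. Confirm both figures in new animals, because choosing peptides and cutoffs on the same data flatters performance.

The middling peptides keep their full contribution, and no deduction for mixing is needed.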